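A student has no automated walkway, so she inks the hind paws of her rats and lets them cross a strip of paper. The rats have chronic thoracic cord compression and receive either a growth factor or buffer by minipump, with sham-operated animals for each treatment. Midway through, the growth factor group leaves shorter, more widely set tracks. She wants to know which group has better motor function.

**1. Do these tracks establish weakness?**

No. Treatment could preserve motor capacity while increasing pain, and protective stepping could make the abler rats look worse.

**2. What should she add?**

She should pair footprints with mechanical and thermal sensitivity tests, then rank groups against their shams by endpoint swimming, which takes weight off the feet, and rotarod. Earlier rod training might itself be therapeutic.

**3. Which outcome would point to guarding?**

Treated rats would be more sensitive, yet swim faster and balance longer. That evidence is indirect, so she should collect prints again under non-sedating pain relief.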